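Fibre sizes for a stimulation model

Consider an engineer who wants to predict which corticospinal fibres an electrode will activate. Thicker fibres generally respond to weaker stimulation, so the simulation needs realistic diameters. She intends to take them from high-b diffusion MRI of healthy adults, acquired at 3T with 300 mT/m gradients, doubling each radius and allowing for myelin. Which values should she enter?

Entering a single reproducible radius risks building model error into every activation threshold. The same two shells yield a spherical-mean and a spherical-variance estimate, which ought to be equal if the single-cylinder description is adequate. In healthy corticospinal tissue, the former is usually larger by roughly one part in ten.

The variance estimate cannot simply be declared the true one. Although it rejects somas in simulations, modelled astrocytes and oligodendrocytes push both estimates upward.

The engineer should fit sixth-order spherical harmonics under a Rician noise model and average the order-zero and order-two norms over well-aligned, high-signal segments. She should convert each to a radius and assess agreement by paired tests and Lin's concordance. She should also confirm that her software recovers known cylinders under realistic noise, and see whether parallel diffusivities of 2.0–2.6 µm²/ms remove any difference.

If the difference stands, she should list both inputs as effective MR radii, assign no cause, and run the stimulation model twice, basing design choices on the predictions the runs share.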